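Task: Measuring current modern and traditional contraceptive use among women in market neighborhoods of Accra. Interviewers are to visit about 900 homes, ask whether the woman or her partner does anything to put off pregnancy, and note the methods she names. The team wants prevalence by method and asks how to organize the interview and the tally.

That question alone may miss reports. At selected African sites, describing and asking about each method afterward usually adds a few percentage points of modern use and can double implant and injectable reports. Results differ between labs, so pilot this locally with everyone, including apparent nonusers. Additions may be missed use or overreporting. With consent, compare clinic confirmation of prompt-only and volunteered implants and injectables; similar rates point to real use. Publish spontaneous and prompted estimates, counting both the most effective method and every method, since the rule can decide which type gains more.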